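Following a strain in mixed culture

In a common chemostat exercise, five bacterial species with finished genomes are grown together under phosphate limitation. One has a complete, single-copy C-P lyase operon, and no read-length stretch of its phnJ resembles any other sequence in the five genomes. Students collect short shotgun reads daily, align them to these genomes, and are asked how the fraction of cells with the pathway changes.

Counting phnJ is sufficient here. Divide its reads per base by the mean reads per base of several universal single-copy genes, each summed over all five species, and plot the result by day.

In natural communities, fragments of unknown proteins probably masquerade as the marker. Even curated, tuned searches can then yield roughly tenfold excesses and reversed trends, so several subunits must agree in abundance, taxonomy and trend. In this vessel, every source sequence is known and none mimics phnJ. Each hit therefore represents the intact operon, and additional subunits are unnecessary.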